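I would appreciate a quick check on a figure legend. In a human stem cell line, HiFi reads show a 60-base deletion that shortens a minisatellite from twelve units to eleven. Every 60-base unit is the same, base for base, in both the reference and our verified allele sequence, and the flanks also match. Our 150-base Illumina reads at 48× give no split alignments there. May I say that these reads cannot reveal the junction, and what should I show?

Yes, you may. That claim becomes risky when it is inferred only from missing split reads. Repeat copies often differ enough to create a recognizable junction, and the evidence can be absent because few reads crossed it correctly. One then has to measure both distinctiveness and error-free coverage.

Your verified sequences settle the matter directly. You have lost one whole unit from a perfect array, leaving 660 bases of the same repeat. Every 150-base stretch of the shortened allele, including those entering the flanks, also occurs in the reference. Even flawless reads at unlimited depth would gain nothing by splitting, so there is no need to investigate sequencing quality.

For the figure, draw the twelve-unit and eleven-unit alleles with a 150-base scale bar. Add the alignment showing that the units are identical, and display HiFi reads anchored in both flanks as the evidence for the length change. State your coordinate convention, since nobody can say which unit was lost. The legend can read, "The deletion removes one of twelve identical units and creates no new sequence at the length of a short read."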